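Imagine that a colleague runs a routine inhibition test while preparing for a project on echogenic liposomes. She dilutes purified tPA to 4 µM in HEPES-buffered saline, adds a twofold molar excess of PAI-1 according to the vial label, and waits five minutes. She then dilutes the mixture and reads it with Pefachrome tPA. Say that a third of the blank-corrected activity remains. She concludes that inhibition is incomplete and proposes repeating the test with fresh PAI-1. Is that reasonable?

Her interpretation is sound, and replacing the inhibitor is the sensible next step.

Residual activity can mean something else when tPA is carried in reconstituted freeze-dried echogenic liposomes. Some of that enzyme is shielded from PAI-1 while still cleaving small substrates. Because results with such particles vary from lab to lab, they are checked with inhibitor both intact and lysed.

Her tube, though, holds only tPA, inhibitor and buffer. There is no lipid to shield the enzyme and no fibrin to protect it, so a true excess of active PAI-1 should remove almost all the activity. A remainder this large points to the inhibitor or the way the assay was set up.

PAI-1 spontaneously converts to an inactive, latent form, so the protein concentration on a label can overstate the amount able to react. She should thaw a fresh aliquot, calculate the twofold excess from its active concentration, and repeat the test as she proposes.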